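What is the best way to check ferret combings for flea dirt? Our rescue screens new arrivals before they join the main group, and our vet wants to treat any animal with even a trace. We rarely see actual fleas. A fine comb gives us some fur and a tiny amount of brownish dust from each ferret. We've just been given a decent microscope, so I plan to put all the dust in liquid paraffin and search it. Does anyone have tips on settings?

Use the microscope on only half of the dust, and test the rest on wet blotting paper. That is likely to matter more than any setting. Flea dirt is mostly dried blood, so a crumb that is inconspicuous in oil can bleed into an obvious ring when wetted. In dogs, relying on the slide can lose something like half of the detectable cases, especially the faint ones.

1. Comb the whole ferret over a clean surface, avoiding scabs and bleeding spots.
2. Take out the fur and separate the dust into two equal heaps before any liquid touches it. Do this even when nothing looks suspicious.
3. Spread one heap on white blotting paper, add three drops of water and let it dry for ten minutes.
4. In the meantime, mount the second heap in liquid paraffin. Use ×40 total magnification, moderate light and a lowered condenser, and travel over the whole coverslip in rows. Flea dirt appears as dark red commas or round pieces. Note any mites or eggs too.
5. Tap the paper from underneath so the loose dust falls away, and look for reddish halos.
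6. Mark the ferret positive if you get even one halo or one typical piece. Write "not detected" only if neither appears.

When just the paper is positive, check the animal for bites and scratches, because any blood can stain it. If you suspect mites and see none, collect extra material, as the slide received only half.

I can't promise the same gain in ferrets. The evidence is limited even for dogs, and the two tests seem to perform about equally in combed cats, which tend to yield more dirt. Ferret coats are also greasy, so try plain brown coat grease on paper to learn what that looks like. Record both results for your next few dozen arrivals to see what each test adds.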